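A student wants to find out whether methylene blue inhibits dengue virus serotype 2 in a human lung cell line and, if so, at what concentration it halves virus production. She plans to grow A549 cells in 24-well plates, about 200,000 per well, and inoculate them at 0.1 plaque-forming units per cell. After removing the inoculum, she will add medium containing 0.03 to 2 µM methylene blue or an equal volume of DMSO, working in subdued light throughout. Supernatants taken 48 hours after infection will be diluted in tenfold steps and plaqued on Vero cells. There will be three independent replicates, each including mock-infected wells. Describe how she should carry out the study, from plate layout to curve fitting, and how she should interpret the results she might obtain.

My first concern is that damaged cells make less virus. To explain a halving, toxicity would need to be substantial, which is unlikely at submicromolar doses in dim light, though some growth slowing at 2 µM is possible. I would check treated, uninfected wells by cell counting, since methylene blue can disturb colorimetric redox assays. Carried-over dye could also photoinactivate virus during titration, but subdued light and dilution should make that minor.

The design therefore looks sound. I would use seven roughly twofold doses from 0.03 to 2 µM, plus vehicle and mock wells, in duplicate with varied positions and equal DMSO. She should adsorb about 20,000 plaque-forming units per well for an hour, wash, and add drug. At 48 hours, she should clarify supernatants, store them dark and titrate, counting wells with roughly 10 to 100 plaques. For each replicate, she should fit percentage of vehicle titre against log concentration with a four-parameter logistic curve, then report the geometric mean half-inhibitory concentration and its confidence interval.

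I would read falling titres with healthy cells as real inhibition, without identifying the step affected. Parallel cell loss would prevent that claim, and failure to halve yield means any such concentration exceeds 2 µM.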